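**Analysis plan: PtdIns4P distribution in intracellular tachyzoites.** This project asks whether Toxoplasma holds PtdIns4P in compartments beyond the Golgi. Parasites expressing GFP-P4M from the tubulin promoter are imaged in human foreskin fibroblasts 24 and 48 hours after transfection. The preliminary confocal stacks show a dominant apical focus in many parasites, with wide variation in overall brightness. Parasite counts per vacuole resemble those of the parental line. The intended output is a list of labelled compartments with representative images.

**Primary check.** We will establish whether the probe rearranges dense granule cargo before assigning any compartment. Strong P4M expression can generate an apical cluster of undersized, cargo-filled vesicles without slowing growth. Assignment by position would mistake this for the Golgi or a native apical pool.

**Scoring.** Parental, P4M, non-binding P4M K568A and GOLPH3 parasites will be stained for GRA3 and TgSORTLR. Granules will be classed as dispersed, clustered or absent from GRA3 alone, in at least 50 vacuoles per group in each of three replicates. Division stage will be logged because P4M can relocate to the Golgi while clusters persist.

**Inclusion.** The weaker binder GOLPH3 will supply the main map. At each time point, every probe will be binned by total fluorescence, since even GOLPH3 can disturb cargo at very high levels. Only bins with parental-like GRA3 staining will qualify.

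**Interpretation.** A focus that correlates strongly with GRA3, poorly with TgSORTLR and accompanies excess cargo clustering will be reported as probe-induced. Pools in qualifying cells will be listed without estimates of their relative sizes.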